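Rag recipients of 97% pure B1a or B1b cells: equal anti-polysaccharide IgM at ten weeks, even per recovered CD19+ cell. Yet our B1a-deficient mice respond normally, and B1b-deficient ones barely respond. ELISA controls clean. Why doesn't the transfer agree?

My best bet is that your B1a recipients now contain responding B1b cells. A 3% impurity is up to 3,000 cells per 100,000 injected, and ten weeks in an empty host lets them expand, especially with antigen. B1a cells may also lose CD5, while B1b grafts tend to stay B1b. Dividing by CD19+ cells won't correct for this, because it counts both subsets and a few specific clones can supply most of the antibody. This drift may not occur in every system, so check your own mice.

Start by staining recovered peritoneal and splenic cells for CD19, IgM, IgD, CD23, CD11b, CD43 and CD5. Gate B1 cells without CD5, then split them using a staining control and wild-type cells. Plot each mouse's specific IgM against its absolute peritoneal B1a, B1b and total B1 counts. Titres that follow B1b best within both groups suggest that CD5-negative cells drive the response, whereas an equally good fit to total B1 points to overall engraftment. Staining can't separate outgrowth from CD5 loss. Include spleen and marrow ELISpots, since secreting cells can lose CD19 and escape your denominator.

The next possibility is that you are measuring natural IgM. B1a cells secrete it spontaneously, and it can bind polysaccharide preparations, particularly pneumococcal ones containing phosphorylcholine, even with clean ELISA controls. Equal titres could then mean background in one group and a real response in the other. Using stored sera, compare titres before and after immunisation across a full dilution series, with soluble polysaccharide as a competitor and cell wall polysaccharide absorption if the antigen is pneumococcal. High baseline binding with no rise points to natural IgM.

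Third, both results may be right. The deficient mice test which subset is needed, whereas transfer tests what it can do without competitors or existing antibody. The mutation in your B1b-deficient line could also impair other responding cells.

The decisive repeat is to double-sort B1a cells to above 99% and compare them alone and spiked with 3% allotype-marked B1b cells, alongside B1b-only and unimmunised recipients. IgMa and IgMb ELISAs will show who made the antibody. Immunise within a few days of transfer and bleed about a week later as well as at ten weeks, counting both subsets again at the endpoint.

If the B1a cells really do respond, transfer each subset into your B1b-deficient mice. Rescue by B1b alone would suggest that the Rag environment was responsible.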